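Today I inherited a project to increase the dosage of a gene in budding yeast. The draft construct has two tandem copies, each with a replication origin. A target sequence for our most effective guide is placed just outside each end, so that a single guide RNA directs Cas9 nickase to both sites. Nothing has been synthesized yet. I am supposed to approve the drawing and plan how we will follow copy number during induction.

The same highly effective target appears at both ends, which means two strong nicks. That arrangement can give less than the sum of its parts, and it can fail to expand altogether. Simultaneous breaks might spoil productive repair, although nobody has proved that, and few designs have been examined.

I will keep the origins and one strong site, replace the other site with a different, moderate target, and express both guides. Roughly a third to half of the strong guide's solo expansion rate is my starting guess. A version with a weak target is worth building too, because a guide that barely works alone can still boost its partner considerably.

Those labels only count in the finished construct, since moving a target can change its strength. I therefore need no guide, each guide alone, and both together, in triplicate for about three days. From qPCR I will calculate copies gained per generation and approve the version with the largest gain. If expansion stalls, my first adjustment will be to weaken one side.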